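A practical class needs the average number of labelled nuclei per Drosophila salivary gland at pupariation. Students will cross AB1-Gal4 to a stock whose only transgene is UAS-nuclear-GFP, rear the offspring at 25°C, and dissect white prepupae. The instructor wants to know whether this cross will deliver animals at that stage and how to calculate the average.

A cross's effect depends on where Gal4 acts and what it switches on. When AB1 drives hid, no larvae survive, probably because vital tissues express it too. That is when unshocked GawB-derived hsp70-Gal4 is needed. Here the only product is a harmless reporter, so expression elsewhere should not prevent pupariation, and dissection keeps other tissues out of the count. Proceed with AB1 on ordinary food. Each labelled nucleus contributes one fluorescent object, so count through each gland's full depth, add the counts, and divide by the number of glands.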